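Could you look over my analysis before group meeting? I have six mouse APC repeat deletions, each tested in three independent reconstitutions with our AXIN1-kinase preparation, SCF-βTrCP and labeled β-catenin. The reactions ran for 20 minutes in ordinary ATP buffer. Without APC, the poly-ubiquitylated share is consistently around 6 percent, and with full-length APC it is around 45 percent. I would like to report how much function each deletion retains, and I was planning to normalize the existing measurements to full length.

Your signal combines ubiquitylation driven by the AXIN1 complex alone with the extra that APC promotes. If the first contribution used up much of the substrate, the deletions would bunch together, and a partial dose of GSK3 inhibitor would be needed throughout. Yours is only 6 percent, while full length reaches over seven times that without exhausting the substrate. Go ahead with the data you have. Within each experiment, calculate (deletion − no APC)/(full length − no APC), then plot the three values and their mean for each construct.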